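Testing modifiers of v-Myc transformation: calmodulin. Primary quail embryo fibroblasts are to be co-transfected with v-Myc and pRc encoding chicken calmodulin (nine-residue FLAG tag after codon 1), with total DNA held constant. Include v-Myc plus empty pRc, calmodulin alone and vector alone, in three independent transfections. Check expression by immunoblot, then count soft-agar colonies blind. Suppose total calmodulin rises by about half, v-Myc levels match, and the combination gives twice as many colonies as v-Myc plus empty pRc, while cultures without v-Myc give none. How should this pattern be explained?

Extra calmodulin cooperates with v-Myc, increasing the efficiency of anchorage-independent growth, but does not transform these cells by itself at this level.

The absence of colonies with calmodulin alone or vector alone shows that v-Myc is the required driver. The doubling occurs at matched v-Myc levels, so it is not explained by greater oncoprotein expression or accumulation. Constant DNA and the empty pRc comparison account for plasmid load and promoter competition, while independent transfections and blind counting guard against a lucky plate or biased scoring.

The calmodulin construct also introduces a FLAG tag and one more protein to translate. For either to explain the result, it would need a growth-promoting activity strong enough to double colony formation. FLAG is a short, hydrophilic epitope with no recognised activity of that kind, and an N-terminal tag leaves calmodulin's four calcium-binding sites intact. If it hindered function slightly, it would tend to reduce the effect. Making one extra 17 kDa protein is a small metabolic cost, which would likewise push growth down if it did anything. Neither is a credible source of the increase.

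A rise of about half in calmodulin is, by contrast, biologically meaningful. Although the protein is abundant, its many binding partners compete for a limited free pool, so a modest increase in the total can appreciably increase its availability. Calmodulin supports cell-cycle progression and survival through targets such as calmodulin-dependent kinases and calcineurin. It could enhance the activity of v-Myc itself, or act in parallel to help v-Myc-expressing cells survive and divide without attachment. Colony counts do not distinguish those routes, and Myc target-gene expression would be the natural next measurement for that question.

Record calmodulin as a positive modifier of v-Myc transformation, giving about a twofold enhancement without a change in v-Myc abundance.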